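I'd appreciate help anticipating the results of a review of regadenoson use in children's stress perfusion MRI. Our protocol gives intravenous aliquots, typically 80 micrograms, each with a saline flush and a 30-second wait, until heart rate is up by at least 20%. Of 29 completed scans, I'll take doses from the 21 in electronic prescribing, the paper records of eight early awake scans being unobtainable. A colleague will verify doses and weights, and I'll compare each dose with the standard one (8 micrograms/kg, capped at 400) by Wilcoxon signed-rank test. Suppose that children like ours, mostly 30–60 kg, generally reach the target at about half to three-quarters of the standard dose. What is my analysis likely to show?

Let's follow an aliquot through the child. The flush carries it to the heart within seconds, and heart rate starts climbing within about half a minute. Regadenoson lasts for minutes, so successive aliquots accumulate with only modest loss to redistribution, and the effect should persist into imaging.

Could we give the next aliquot before the last has peaked? Sometimes we will, and we also round up in 80-microgram steps. At 30 kg, a requirement of 120–180 micrograms becomes 160–240, against a standard of 240. At 40 kg, we give about 160–240 against 320, and at 50–60 kg about 240–320 against 400. To erase the difference, we would need one or two unnecessary aliquots in nearly everyone. With such a quick onset, we should instead expect a somewhat smaller saving and a few ties, especially in lighter children.

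What about the eight missing awake scans? Anxiety or anaesthesia can alter the heart rate response, so our sample may represent awake children less well. But those records are missing because of the prescribing system, and each remaining child is compared with their own standard dose, so their absence shouldn't create the difference.

We should find doses significantly below standard, with a median of roughly two-thirds to three-quarters of it and a saving of around 80–160 micrograms. With most of the 21 differences pointing the same way, the Wilcoxon p-value will probably be below 0.01. That shows that less drug reaches our heart rate target, though it doesn't itself establish maximal coronary hyperaemia.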